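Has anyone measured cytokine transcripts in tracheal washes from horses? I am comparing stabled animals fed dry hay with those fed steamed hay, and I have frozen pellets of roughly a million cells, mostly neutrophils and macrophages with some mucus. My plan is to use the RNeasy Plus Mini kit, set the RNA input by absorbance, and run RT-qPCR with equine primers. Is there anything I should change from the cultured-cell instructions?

I would add bead disruption before the gDNA eliminator column. Tracheal washes often contain bacteria, and the tougher ones probably survive lysis buffer. Their DNA can then escape removal and inflate your absorbance readings, leaving each reaction short of RNA. Clearing it afterwards can take repeated DNase treatments, which degrade the transcripts you want.

Put each pellet in 350–600 µL of RLT Plus, allowing for what the beads hold back. Vortex for 5 minutes with a mixture of 0.5 and 1.0 mm ceramic beads, then spin for 1 minute at 12,000 × g. Send the supernatant through the eliminator and purify the flow-through without DNase. You need both parts, since the beads release the DNA and the column removes it.

Support for this is limited and comes from human sputum, so validate it on spare washes split with and without beads. Test the RNA, without reverse transcription, by PCR with universal bacterial primers, because equine primers cannot reveal this DNA. Run a no-template reaction first, since polymerases sometimes carry bacterial DNA themselves.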